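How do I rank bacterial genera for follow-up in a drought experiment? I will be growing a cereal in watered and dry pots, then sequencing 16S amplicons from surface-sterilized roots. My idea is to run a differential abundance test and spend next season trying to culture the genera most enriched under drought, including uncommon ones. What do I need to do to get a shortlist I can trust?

Your ranking depends on how many bacterial reads each root yields. The primers also amplify plastid and mitochondrial rRNA genes, which can consume most of a run. Deleting those reads afterward leaves uncommon genera as scattered zeros that no statistical test can rescue.

1. Sequence a pilot of roughly three extracts, covering both treatments, and a blank. Use the chloroplast-discriminating V5–V7 primers 799F/1193R and gel-purify the bacterial band. This removes nearly all host reads in some plants and leaves over 90% in others. If yours are low, skip to step 5.

2. Order blocking oligos against whichever organelles persist. They should be exact matches to your cereal's genes and poor matches to bacteria, with a 3′ C3 spacer to stop extension.

3. Include them in the first PCR, for example with 25 ng of template and 0.2 µM of each primer in 25 µL of high-fidelity mix. How much blocker is right? My best guess is five to ten times the primer level, tuned together with annealing temperature. Then bead-clean, size-select and index.

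4. Sequence blocked and unblocked versions of the same extracts, because labs disagree on the payoff: rice roots benefit, whereas maize embryos barely do. Could blocking distort your ranking? I would guess modestly at most, but require that the bacterial share rises and that no genus keeps disappearing at equal bacterial depth. If it fails, try another design or a peptide nucleic acid clamp, or pay for more reads.

5. Request at least D/f reads per root, where D is the bacterial depth at which rarefaction flattens and f is the smallest bacterial fraction. Supposing D were 15,000 and f were 0.2, you would need 75,000.

Process dry and watered roots identically, discard leftover organelle reads, and build the shortlist only once both groups reach that bacterial depth.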